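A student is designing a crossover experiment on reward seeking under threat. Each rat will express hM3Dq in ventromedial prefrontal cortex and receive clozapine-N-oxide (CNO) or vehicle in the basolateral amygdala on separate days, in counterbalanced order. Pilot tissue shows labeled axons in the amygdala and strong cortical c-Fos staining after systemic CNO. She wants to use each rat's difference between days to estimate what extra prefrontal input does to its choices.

**1. Can she assume that CNO days provide extra input?**

No. Cortical c-Fos reflects activity in cell bodies and does not measure release. Engaging hM3Dq on these terminals can weaken evoked transmission, provisionally by about a third. Counterbalancing cannot reveal that reversal. Support is limited to slices and laboratories disagree, so she must check her own preparation.

**2. Which measurement gives the direction?**

She should co-express channelrhodopsin, wait about six weeks, and patch amygdala neurons in slices without prefrontal cell bodies. Every 30 seconds, she evokes two submaximal excitatory currents 50 ms apart. After five steady minutes, she adds 10 μM CNO, averages the last five minutes, and applies a two-sided test to 100 × (CNO − baseline)/baseline. A smaller first current with a larger second-to-first ratio suggests reduced release. Channelrhodopsin-only slices should show neither change.

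**3. When can the crossover begin?**

It can run as an activation experiment only if transmission rises. She should then include receptor-free rats under both treatments and track locomotion. Otherwise, she could validate optogenetic terminal stimulation instead.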